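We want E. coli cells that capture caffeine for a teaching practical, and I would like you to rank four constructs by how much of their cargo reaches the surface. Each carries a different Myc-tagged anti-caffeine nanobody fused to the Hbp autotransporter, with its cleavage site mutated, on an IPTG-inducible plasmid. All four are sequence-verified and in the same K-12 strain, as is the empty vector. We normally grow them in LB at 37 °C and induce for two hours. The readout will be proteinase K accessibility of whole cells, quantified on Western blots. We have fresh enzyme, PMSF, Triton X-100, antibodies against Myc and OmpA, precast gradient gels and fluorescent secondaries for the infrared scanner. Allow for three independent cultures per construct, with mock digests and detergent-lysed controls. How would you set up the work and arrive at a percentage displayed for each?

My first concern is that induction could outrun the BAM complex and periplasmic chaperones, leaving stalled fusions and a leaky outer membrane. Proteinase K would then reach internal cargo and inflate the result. I need to know whether my integrity control detects partial damage, since a Triton digest only shows that it responds to complete lysis. Here limited experimental evidence suggests something that reasoning would not supply. In cells stressed by nanobody fusions, OmpA often survives while soluble periplasmic proteins are substantially digested, possibly because it is anchored and less accessible. The damage varies with the construct, so it could reorder our four, and empty-vector cells would not show it.

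I would therefore order an antibody against soluble SurA and probe it beside Myc and OmpA in every sample. Each of the three cultures per construct would supply mock, whole-cell and lysed digests, using 100 µg/ml proteinase K for 30 minutes at 37 °C, followed by PMSF. A fusion that falls no further than SurA has shown no display. The others would be ranked by 100 × (1 − fusion fraction remaining/SurA fraction remaining), an approximate figure that I would confirm by immunofluorescence on unpermeabilised cells.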